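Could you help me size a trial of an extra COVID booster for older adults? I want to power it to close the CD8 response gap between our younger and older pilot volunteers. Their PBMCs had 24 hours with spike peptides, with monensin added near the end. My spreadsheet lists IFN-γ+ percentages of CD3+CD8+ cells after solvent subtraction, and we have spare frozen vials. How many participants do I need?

A sample size taken from that spreadsheet could target a gap that partly reflects mucosal-associated invariant T (MAIT) cell abundance. During day-long cultures, IFN-γ from spike-specific cells makes MAIT, γδ and NK cells produce IFN-γ themselves. This requires the peptide response and also raises CD69, so it survives both solvent subtraction and CD69 gating.

Most MAIT cells are CD8+, and they decline with age. Suppose a tenth respond. Groups with 6% and 1% MAIT cells in the gate would read about 0.8% and 0.3%, even if both had a true response of 0.2%.

1. Repeat the pilot from your vials, stimulating for about eight hours and adding TCRγδ, Vα7.2 and CD161 antibodies.
2. Select live CD3+ singlets, then discard γδ cells and Vα7.2+CD161-high cells before gating CD8. This is essential if you retain 24 hours.
3. Calculate the IFN-γ+ percentage of conventional CD8 cells, minus the matching solvent value.
4. Re-estimate the gap, Δ, and standard deviation, σ. For 80% power at two-sided 5% significance, allow roughly 16σ²/Δ² participants per arm, plus dropouts.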